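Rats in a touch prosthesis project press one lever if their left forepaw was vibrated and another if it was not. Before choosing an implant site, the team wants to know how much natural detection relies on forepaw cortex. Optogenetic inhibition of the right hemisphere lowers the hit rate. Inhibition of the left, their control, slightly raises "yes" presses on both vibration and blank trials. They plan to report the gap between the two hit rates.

1. What do the extra "yes" presses on blank trials suggest?

With no vibration to feel, they point to bias. Silencing one cortex can favor "yes" when ipsilateral to the stimulus and "no" when contralateral, possibly by unbalancing downstream circuits. The planned gap would count both shifts as lost touch.

2. What should the team run instead?

They should interleave contralateral, ipsilateral, simultaneous bilateral and laser-off trials at every amplitude, including zero. Light per site should match, with suppression confirmed by recording. For each condition, they fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) and compare bias, b0, and sensitivity, b1, with laser-off values. Fitting only the unilateral data can miss a small sensitivity loss.

3. Which result estimates the sensory contribution?

The bilateral fall in b1 does, provided the opposing shifts in b0 and false alarms cancel in that condition. It may imply far less reliance on cortex than the original gap did. Support comes from limited mouse whisker work, and other labs' findings are mixed, so cancellation must be tested in these rats.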